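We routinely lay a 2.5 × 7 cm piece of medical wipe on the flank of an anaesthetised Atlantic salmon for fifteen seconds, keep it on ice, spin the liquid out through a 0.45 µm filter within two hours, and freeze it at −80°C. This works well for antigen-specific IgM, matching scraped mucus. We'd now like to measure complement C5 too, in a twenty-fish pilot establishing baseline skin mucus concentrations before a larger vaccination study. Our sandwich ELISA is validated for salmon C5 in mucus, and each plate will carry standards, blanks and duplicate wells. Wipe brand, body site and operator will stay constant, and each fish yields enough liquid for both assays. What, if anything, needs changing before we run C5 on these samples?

If your wipe collects C5 faithfully, the pilot should give measurable concentrations with close duplicates and some variation between fish. However, if the wipe or filter retained most of the C5, you could see the same pattern at a lower level, so it matters whether anything in your plan would reveal that loss.

The ELISA validation covers measurement of C5 in mucus, and the standards and blanks cover the plate, but none of these follows the protein through collection. Keeping the brand, site and operator constant would make any loss more consistent without showing its size. Volume is already sufficient, and chilling followed by prompt freezing limits degradation, though it would not prevent binding to the wipe.

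The agreement with scraped mucus is your best evidence, but it applies to IgM. Size alone should not obstruct C5, since it is smaller than IgM and far smaller than the pores. Adsorption, though, depends on each protein's charge and surface chemistry. You are exposing a small volume to a large area of fibres and then a membrane, and a scarce protein can lose a substantial fraction that way. Complement can also be activated on foreign surfaces, and C5 associated with mucins or cells may stay behind during the spin. Any of these could lower C5 while leaving specific IgM intact.

That loss is only a risk at present, but it bears directly on a pilot meant to establish concentrations. A low result could describe either the fish or the collection method, and a loss that varies with concentration could distort the later vaccine comparison.

I would therefore check C5 recovery before running the twenty fish. Take gently scraped, blood-free mucus from about five fish and split each sample, passing one portion through your full wipe and filter procedure at a realistic volume and keeping the other on ice for the same time. Freeze both and assay them together. If they agree within your assay's precision, keep the wipes. If C5 falls appreciably, use scraped mucus for C5 and continue with wipes for IgM.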